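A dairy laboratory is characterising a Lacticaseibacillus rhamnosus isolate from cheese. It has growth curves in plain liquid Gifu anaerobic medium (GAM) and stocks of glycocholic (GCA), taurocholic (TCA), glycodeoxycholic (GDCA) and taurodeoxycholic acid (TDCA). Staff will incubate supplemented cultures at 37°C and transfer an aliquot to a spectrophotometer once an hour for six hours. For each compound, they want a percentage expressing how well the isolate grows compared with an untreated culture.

Most people would begin by adding 0.1% of each compound and dividing treated readings by control readings. To see where this fails, consider how a reading arises.

Within the instrument's linear range, OD600 is approximately B + kN, where B is the medium's background, N is the cell concentration in the aliquot, and k describes scattering by the cells. Subtracting B and dividing by the corrected control cancels k, provided the cells scatter similarly. The ratio describes the cultures only if each aliquot represents its tube.

That requires a liquid that can be mixed and withdrawn at every hour. GAM containing 0.1% GDCA, about 2 mM, can progressively solidify after looking normal at setup. The aliquot then holds some unknown multiple, f, of the true cell concentration, if it can be drawn at all. Subtracting B leaves f untouched, and colony counts inherit the same sampling error. The remedy must therefore come before measurement.

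1. Set GDCA to 0.05% so that sampling can continue for six hours. Keep GCA, TCA and TDCA at 0.1%. Sharing a deoxycholate core with GDCA does not make TDCA unusable.
2. Verify flow by tilting and pipetting hourly through a full-length pilot, with and without cells. This matters because the gelling rests on slight evidence, its mechanism is unknown, and other broths may behave differently.
3. Where thickening occurs, void the readings, reduce the concentration and pilot again.
4. Run the assay and calculate, hourly, 100 × (treated OD600 − its blank) / (control OD600 − its blank).
5. Confirm any apparent killing by colony counts from fluid cultures, since dead cells also scatter light.
6. To separate compound from dose, also compare all four at about 1 mM.
7. If higher GDCA levels matter, find the minimum inhibitory concentration on MRS agar, covering about 0.1–0.75% anaerobically for five days.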